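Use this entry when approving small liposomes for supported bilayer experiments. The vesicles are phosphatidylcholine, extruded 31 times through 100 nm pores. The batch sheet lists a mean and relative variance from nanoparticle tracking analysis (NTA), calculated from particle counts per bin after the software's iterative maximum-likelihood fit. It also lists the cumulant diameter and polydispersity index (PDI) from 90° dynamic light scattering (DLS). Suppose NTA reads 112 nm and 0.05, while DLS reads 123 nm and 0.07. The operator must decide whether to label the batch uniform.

A low NTA variance can mislead when the distribution has been reweighted to intensity with a thin-shell model. That operation typically leaves it some 40% lower than PDI, so a broad batch can appear narrow. This sheet uses particle counts, so no such narrowing has occurred and the numbers can be read at face value.

1. Compare the diameters. The NTA mean is about 9% lower, which is ordinary because DLS gives larger vesicles more weight. A shortfall of up to about 20% is common.
2. Compare the widths. They differ by 0.02, comfortably inside the usual 0.05, so there is no reason to troubleshoot either instrument.
3. Apply the customary limit of 0.1 to both widths, since each instrument sees the population differently. Both pass here.
4. Confirm that the replicates give the same verdict, because one aliquot may be unrepresentative.
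5. Label the batch uniform and release it. Record NTA as number-weighted and DLS as intensity-weighted, so that later users know what the label rests on.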